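A cell biologist whose breast cancer cultures ignore added estradiol would naturally suspect background estrogen. The likelier culprit is the cells' own secretions, collecting over days. Replacing all the medium daily improves the response, while adding more hormone does not.

Similarly, Haemophilus influenzae acidifies its broth, and an alkaline start leaves more bacteria alive after overnight growth, probably by offsetting that acid. In both cases, the occupants of a vessel seem to rewrite the conditions that the experimenter set.

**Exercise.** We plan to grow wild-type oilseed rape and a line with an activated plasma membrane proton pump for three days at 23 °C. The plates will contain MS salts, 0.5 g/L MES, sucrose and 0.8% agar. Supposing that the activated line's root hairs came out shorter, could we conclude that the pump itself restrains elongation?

**Solution.** The roots are the occupants, the agar is their unchanged medium, and protons are what collects. The activated line may thus face more acidic conditions, and we could mistake an environmental effect for a direct one. The conclusion would be premature.

In Arabidopsis, such roots overwhelm 0.5 g/L MES and shorten their own hairs, and 10 mM MES reverses the ranking. Whether rape does so needs testing. Since agar cannot be changed like liquid, grow both lines on standard plates and on 10 mM MES (1.95 g/L anhydrous), both at pH 5.7, and measure at equal ages. If acidified medium is responsible, the deficit should shrink or reverse with stronger buffer.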